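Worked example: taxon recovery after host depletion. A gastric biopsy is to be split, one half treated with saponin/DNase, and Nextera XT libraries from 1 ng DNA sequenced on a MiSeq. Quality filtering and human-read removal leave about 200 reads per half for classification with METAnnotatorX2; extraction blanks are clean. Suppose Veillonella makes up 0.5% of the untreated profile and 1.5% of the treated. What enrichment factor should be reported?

Dividing 1.5% by 0.5% gives three, but the percentages need converting back into counts. With about 200 reads per half, they represent one Veillonella read in the untreated sample and three in the treated sample. If some reads go unclassified, the denominator is smaller still. Clean extraction blanks argue against reagent contamination, but cannot show whether enough reads were sampled.

If a reported threefold enrichment later proved wrong, this sampling step would be the leading suspect. Suppose Veillonella were truly 1% in both halves. Each would yield two reads on average, and counts of one and three would both be ordinary. Given four reads in total and equal depths, a split at least as uneven as three to one, in either direction, occurs about 62% of the time with no treatment effect. An exact 95% interval for the ratio runs from roughly 0.2 to 160, covering both substantial loss and very large enrichment. One additional untreated read would halve the estimate. Sampling noise is therefore fully large enough to produce the whole difference.

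A second concern is what the ratio measures. Once human reads are removed, the percentage describes Veillonella's share of the remaining profile. Removing host DNA alone should leave that share unchanged, while loss of other bacteria during saponin/DNase treatment could raise it without any extra Veillonella being recovered. Such bias is plausible, but four reads cannot assess it.

No enrichment factor should be reported as a finding. The defensible statement is that Veillonella accounted for one of about 200 reads without treatment and three of about 200 with it, which is insufficient to establish a change. Estimating a factor would take roughly 10,000 or more classified reads per half, giving about 50 and 150 Veillonella reads if these proportions held, or targeted qPCR. Host depletion itself should be judged from microbial reads as a fraction of all reads before human-read removal.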